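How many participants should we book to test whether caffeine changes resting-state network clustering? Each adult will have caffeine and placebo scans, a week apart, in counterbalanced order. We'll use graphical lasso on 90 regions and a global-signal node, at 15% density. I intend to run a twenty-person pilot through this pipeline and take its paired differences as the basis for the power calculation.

Order effects are the obvious worry, and your counterbalancing covers them. Before counting people, though, look at how the pilot is cleaned: a confounding signal is left for a sparse estimator to deal with. Such estimators can drop or weaken the very terms needed for adjustment, and recruiting more people doesn't remove the resulting bias.

If caffeine changes how still people lie, your paired differences could partly measure movement. You might size the study to detect an artefact, or overestimate the number needed because movement adds scatter.

On the limited evidence available, a global node does nothing to reduce motion dependence in graphical lasso, perhaps because its edges are penalized away. Regressing the signal out first does reduce it. The dependence is prominent at about 5–25% density and fades only above that.

So settle the processing before the bookings. Regress each region on the global signal, fit the residuals, and tune every scan to the same density. Keep an unregressed version, because caffeine may have real global effects. Adjust the clustering differences for changes in mean framewise displacement and mean connectivity. Then calculate your sample size from the remaining variability and the smallest effect you care about, budgeting for whichever version needs more people.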